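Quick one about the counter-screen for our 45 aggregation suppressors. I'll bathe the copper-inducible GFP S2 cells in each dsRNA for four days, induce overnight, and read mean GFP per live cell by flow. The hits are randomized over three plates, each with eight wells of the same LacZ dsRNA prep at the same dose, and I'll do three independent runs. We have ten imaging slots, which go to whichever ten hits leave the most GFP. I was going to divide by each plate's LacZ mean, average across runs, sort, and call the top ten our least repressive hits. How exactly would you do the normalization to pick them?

The decision is a ranking for a fixed ten slots, so the errors that matter are those that reorder hits. The LacZ dsRNA might itself shift reporter expression, through an off-target effect or something in the prep. Since every plate receives the same prep at the same dose, that should rescale all ratios alike. It would affect a claim that a hit leaves GFP unchanged, but not which hits leave the most.

The cells also grow, condition their medium and take up copper, so knockdowns that slow growth could alter induction. However, copper is normally supplied in large excess, and reading GFP per live cell removes the direct effect of cell number. Some knockdowns may still change cell size, density-dependent responsiveness or metal handling. These would affect why a hit leaves more GFP, but the stated criterion is how much it leaves under these conditions.

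Differences in induction between plates and days are handled by the plate controls. Eight wells should give a stable denominator, randomization guards against systematic grouping, and three runs reduce the remaining noise. Normalizing to the median hit would be worse, because each plate carries only about fifteen selected hits, many of which may truly repress the reporter.

The proposed normalization is therefore very likely adequate as it stands. Using a consistent live-cell gate, divide each hit's mean GFP by the average of the eight LacZ well means on the same plate in the same run. Average the three resulting ratios with equal weight, sort from highest to lowest, and image the top ten as the least repressive of the 45.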